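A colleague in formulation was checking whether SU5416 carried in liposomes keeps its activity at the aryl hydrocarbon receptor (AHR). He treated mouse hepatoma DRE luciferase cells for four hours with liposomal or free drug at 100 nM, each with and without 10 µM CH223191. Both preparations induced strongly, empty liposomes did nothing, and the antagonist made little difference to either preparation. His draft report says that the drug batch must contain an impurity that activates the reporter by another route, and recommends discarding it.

The customary reasoning is that any signal surviving a hundredfold antagonist excess must bypass the receptor, but this ignores ligand selectivity and potency. SU5416 competes for AHR at around 2 nM, so 100 nM may be saturating, and CH223191 inhibits it poorly in short hepatoma assays. Pure drug would be expected to give this very result while acting through AHR. He should keep the batch.

The evidence for this resistance is narrow, and experience elsewhere is mixed. It may not extend to long pretreatment, other cell types or animals. He should check each preparation in his own system as follows.

1. Establish a time course and dose-response curve. An SU5416 signal that is clear at four hours can be gone by 24.

2. Hold the agonist dose constant and vary CH223191, treating parallel wells with 1 nM TCDD as the positive control for blockade.

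3. Hold CH223191 at 10 µM and vary the agonist, including doses below its EC50, alongside a curve without antagonist. Inhibition only at the low end suggests competition that higher doses overcome. Little movement anywhere, while TCDD is suppressed, suggests ligand selectivity. Unblocked TCDD means that he should troubleshoot the assay.

4. Compute the retained fraction as (combination − antagonist alone) / (agonist alone − vehicle), using empty liposomes as the vehicle for the formulated drug. A value of 0.8 to 1.0 is a sensible planning guess. Detecting a small drop with 80% power at 5% significance takes roughly 16 × (SD / difference)² independent replicates per group. If he has fewer, he should give a confidence interval instead of declaring no effect.

5. If blockade remains weak, compare AHR-deficient cells with wild-type or receptor-restored cells, and confirm with cells lacking the partner protein ARNT or with competitive binding.

The last step decides his question. Induction that disappears without AHR and returns with it is receptor-dependent, however little the antagonist does.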